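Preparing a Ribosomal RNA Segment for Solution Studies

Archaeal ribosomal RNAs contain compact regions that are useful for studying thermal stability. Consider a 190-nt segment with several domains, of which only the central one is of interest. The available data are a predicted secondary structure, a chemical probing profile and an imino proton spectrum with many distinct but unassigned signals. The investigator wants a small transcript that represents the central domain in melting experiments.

The usual first attempt is to cut at the edges of predicted helices, discard unpaired tails and shorten until the spectrum deteriorates. This is unreliable because folding does not decline steadily with length. An intermediate fragment may mispair, probably through the remnant of a severed helix, while a shorter one folds correctly. Moreover, models can invent or omit stems, and a nucleotide drawn as unpaired may stabilise a distant hairpin. The ends should therefore be found experimentally.

Begin with a one-dimensional imino reference of the complete segment. A suitable starting condition is 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K, since mild acidity exposes more noncanonical signals. Use the same condition throughout.

Prepare transcripts lacking 10, 20, 30 and 40 nt at each end, and continue until the central region is reached. Nucleotides added for transcription count as part of each molecule.

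Examine every spectrum for both additions and absences. A single clear new signal is a warning. Flanking signals may disappear, but core signals must persist. As a working rule, a signal is core if some shorter transcript shows it at the reference shift.

The next two stages matter most. First, reuse the primers in asymmetric combinations, including lengths below those that misfolded. The return of native signals marks a promising boundary. Second, wherever neighbours bracket a change, make every intermediate length, even if neither neighbour passes. Work upward from the shorter with one end held constant, then attempt to trim that end. Steps of two or three nucleotides can miss the answer.

Adopt the shortest transcript with a complete core and no additions. Verify it against the full-length imino NOESY, and by activity where an assay exists. Any subsequent assignment should use models consistent with the noncanonical pairs observed.

The supporting evidence is limited, especially for 5′ ends, and does not cover magnesium, so repeat the comparison if the melting buffer contains it. Spectral agreement does not guarantee the same tertiary fold, and single-domain RNAs may lack a separable core.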